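How can a damaged transport system deliver normally? I have been reading about Pex7, a reusable carrier that brings proteins into yeast peroxisomes. Cells make so much that a transport mutant can look healthy under the microscope, and fails only when the carrier is made scarce. So spare capacity can hide a real loss.

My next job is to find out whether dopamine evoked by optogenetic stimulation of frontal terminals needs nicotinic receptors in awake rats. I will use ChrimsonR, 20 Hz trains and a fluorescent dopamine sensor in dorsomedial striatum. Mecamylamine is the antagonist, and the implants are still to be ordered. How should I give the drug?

I would be judging a possibly incomplete block by a powerfully driven output. If what survives is enough, the output won't move. Unblocked receptors could be my spare Pex7, and I would wrongly call the release independent of them.

That explanation is untested, but in mice even 10 mg/kg systemically can spare this optogenetic response while strongly reducing visually evoked dopamine. Local infusion removes about 60% of the optogenetic response. The yeast work tempts me simply to dim the light, but I can't count on that helping.

For rats this is a suspicion, which I'll check by comparing routes. I'll order optofluid cannulas, to stimulate, record and infuse at one site. Starting from the mouse settings, I'll record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for ten minutes, and record again, with saline in the same rats on counterbalanced days.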